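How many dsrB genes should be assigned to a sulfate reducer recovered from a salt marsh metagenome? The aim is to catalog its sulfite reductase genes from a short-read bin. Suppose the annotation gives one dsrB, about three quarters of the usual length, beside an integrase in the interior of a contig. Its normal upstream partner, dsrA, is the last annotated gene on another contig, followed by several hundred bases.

Work forward from two possible genomes. If there is one dsrB and assembly breaks it, the pieces should lie at contig ends and cover complementary parts of the gene. If there is an operon copy plus a truncated copy, and assembly breaks the former, the pieces can cover the same part of the gene while having different neighbors.

Now let annotation omit the piece beside dsrA. Both genomes yield a table with one short dsrB, so the table cannot establish the count. Such omissions occur with mcrA in ANME-1 archaea, apparently because the contig terminates inside the gene. Here, a short gene lying mid-contig beside an integrase is already hard to explain by a simple break, which makes the same possibility worth testing.

The distinguishing evidence would be in the bases after dsrA. Translate them in six frames, search against full-length DsrB, and align any hit and the short gene to that reference. If too little aligns to judge, leave the count undetermined. If the pieces overlap, catalog two likely copies in the bin, and pair dsrA with the recovered fragment.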